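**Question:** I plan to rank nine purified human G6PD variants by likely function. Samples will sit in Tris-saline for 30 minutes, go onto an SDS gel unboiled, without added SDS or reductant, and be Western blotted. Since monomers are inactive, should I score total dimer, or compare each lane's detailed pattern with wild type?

**Best answer:** Total dimer lets assembly speak for catalysis. Whenever an outward sign replaces the real outcome, failures can be counted as successes. Drugged liver flukes, for instance, can lie motionless yet alive, so stillness exaggerates killing.

Here, crediting every dimer could put your worst variants first. Active wild type falls apart to about 70% monomer on these gels, while severe variants with impaired structural NADP+ binding can persist as a slower dimer, probably a distorted one.

So compare patterns. Box the monomer and each of the up to three bands near 116 kDa, subtract background, and divide each by their sum. Over at least three runs, flag extra top dimer with reduced monomer as a defect. Results differ between laboratories, so check your ranking against specific activity.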